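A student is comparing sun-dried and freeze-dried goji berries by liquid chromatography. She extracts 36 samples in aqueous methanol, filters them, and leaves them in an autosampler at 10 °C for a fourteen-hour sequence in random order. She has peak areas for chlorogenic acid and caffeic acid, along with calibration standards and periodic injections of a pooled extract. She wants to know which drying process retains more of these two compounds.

A peak area reflects only the analyte that is still dissolved when the needle draws the sample.

Question 1. When does this make a cool tray risky?

Answer. The risk arises when concentrated, very apolar carotenoid esters wait for hours. Zeaxanthin dipalmitate, the main goji pigment, can lose much of its signal at 10 °C, probably by crystallizing, even in solvent containing methyl tert-butyl ether. Extracts made to measure it belong at 20 °C, with an antioxidant to limit oxidation.

Question 2. Should this student repeat her sequence with a warmer tray?

Answer. No. Although her samples are goji berries, her analytes are polar phenolic acids in aqueous methanol. They remain dissolved at 10 °C, so cooling was a sensible way to slow their degradation.

Question 3. How should she finish the comparison?

Answer. She should review the calibration and pooled injections as she would for any run. She then converts areas to concentrations, multiplies by extract volume, and divides by sample dry mass. For each acid, she reports the difference between drying processes with a confidence interval.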